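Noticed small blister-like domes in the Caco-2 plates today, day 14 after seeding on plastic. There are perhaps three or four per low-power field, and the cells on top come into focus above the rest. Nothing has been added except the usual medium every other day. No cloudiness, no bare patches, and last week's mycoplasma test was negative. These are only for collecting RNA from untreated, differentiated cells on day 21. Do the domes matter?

The domes are normal, and you can carry on to day 21 as planned. Once Caco-2 cells polarise and form tight junctions, they transport ions and water from the medium to their underside. On plastic that fluid has nowhere to go, so it lifts small patches of the sheet, which is why those cells focus above the rest. It is a sign of the differentiation you want, and three or four per field at day 14 is unremarkable. They may grow, collapse and reappear over the coming week.

Keep feeding every other day, adding warm medium down the wall and keeping the aspirator off the monolayer, since domed areas tear more easily. Feed daily if the medium starts turning yellow between changes. Only sheets peeling away or spreading bare patches would be a reason to worry.

On day 21, harvest the whole well, domes included. Rinse once gently with PBS, or skip the rinse if the sheet looks loose, and add lysis buffer directly to the plate. Differentiated monolayers give a viscous lysate, so use the upper end of your kit's buffer volume and homogenise well. Keep the interval between the last feed and harvest the same for every batch, say 24 hours, because fresh medium shifts gene expression.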